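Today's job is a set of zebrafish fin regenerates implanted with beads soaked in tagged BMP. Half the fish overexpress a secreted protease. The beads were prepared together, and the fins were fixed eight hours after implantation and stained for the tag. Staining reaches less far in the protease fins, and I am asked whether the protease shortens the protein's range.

These images arise as a finite store empties into tissue that may itself hasten the loss. My short gradients could therefore reflect depleted beads, even if early spread was generous. I will measure an unsaturated band just inside each bead's edge, subtract blank-bead background, and add fins fixed at one, two and four hours, since I don't know the timing here. I will compare range only while bead signals match. Dividing by final bead brightness ignores earlier output, so a depleted endpoint alone would leave source and tissue effects inseparable.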